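Red specks in yeast stained with FM4-64 can pass for a fragmented vacuole, the cell's digestive compartment. I read that they may just be dye in transit, since delivery takes hours once growth stops, for unknown reasons.

Horse neutrophils have an unexplained delay too. Their oxidative burst in stimulated blood peaks near an hour, so a half-hour recording suited to pigs makes it look feeble. Both times, a borrowed clock makes lateness look like a defect.

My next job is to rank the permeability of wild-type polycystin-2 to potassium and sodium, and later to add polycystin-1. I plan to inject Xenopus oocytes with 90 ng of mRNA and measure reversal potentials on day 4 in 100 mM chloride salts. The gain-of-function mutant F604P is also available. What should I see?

My clock is borrowed as well, from faster channels. Day 4 is my half-hour recording, and I would be ranking the oocyte's own conductances. This dose gives no detectable polycystin-2 current at days 3–5, although it does at day 7. The protein may still be on its way, like the dye, but that is unproven.

F604P is no shortcut. Besides gating differently, it loses inward current with polycystin-1, whereas wild-type current roughly doubles. So I'll stay with 90 ng of wild type, inject spares and record on day 7, beside water-injected cells of equal age. Then I expect potassium to increase inward current and rank above sodium.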